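## Active-state nanobodies can brighten a yeast reporter

In yeast with a transcriptional reporter read over hours, cytosolic nanobodies against the active angiotensin II type 1 receptor (AGTR1) raise agonist-driven output roughly two- to tenfold or more, without raising basal output. Because they bind the G protein pocket, it is natural to expect inhibition and collect dim cells. That gate would discard these binders.

Active-state binding alone cannot set a screen's direction: the cytosolic active-state nanobody AD101 abolishes the adenosine A2A receptor's agonist response.

## Why AGTR1 output might rise

The enhancers increase surface AGTR1, and larger gains accompany stronger signaling. Chaperoning more receptor to the surface may therefore outweigh competition with G protein. Alternatively, the nanobodies may mainly raise the receptor's affinity for scarce agonist.

## Measure the direction before sorting

Before screening cytosolic binders, express a known active-state binder and an irrelevant nanobody separately in your screening strain and format. Compare density-corrected output at zero, intermediate and maximal agonist. To find similar binders, collect bright cells if this benchmark raises output and dim cells if it lowers output. If nothing changes, confirm binder expression and agonist response, then keep both bright and dim tails separately. This check shows only the benchmark's direction, not its cause or how unrelated binders will behave.

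## Recover enhancers or blockers

For enhancers, first try collecting bright cells at the agonist level that best separates benchmark from control, gating loosely enough to retain twofold gains. Counter-sort without agonist, keeping cells at baseline. This scheme is inferred from individual clones, so its library performance is uncertain. Keep retested clones that reproducibly exceed the control, even without a surface gain. Among dim cells, exclude those that lost receptor or reporter. Confirm that hits spare an unrelated receptor and raise the target's agonist affinity.

## When to collect dim cells

Enhancement is established for related nanobodies against a point-mutant AGTR1 in yeast that secrete their own agonist. Wild-type AGTR1 does not signal detectably there. Other receptors, binders and formats could go either way. Low surface signal does not guarantee enhancement, since A2A has little yet is inhibited.

Collect dim cells when seeking AD101-like A2A blockers or extracellular nanobodies that compete with agonist. Otherwise, follow the benchmark when screening its relatives, and keep both tails for a diverse library or when you have no benchmark.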